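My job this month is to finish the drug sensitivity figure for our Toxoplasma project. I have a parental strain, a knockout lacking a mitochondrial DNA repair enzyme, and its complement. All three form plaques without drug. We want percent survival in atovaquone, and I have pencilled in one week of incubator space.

One week may be too short, because a tolerant knockout could be alive yet have cleared nothing. I'll book two. Atovaquone goes on after invasion and stays until fixation, since washing it out would test recovery. If spare wells hold healthy vacuoles without plaques at day 7, those survivors need time. Vehicle plates get fixed at days 5–7, and the main treated plates together near day 12. Only one lineage supports that date, so I'll watch the spares. Then I'll express each strain's treated count as a percentage of its vehicle count.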